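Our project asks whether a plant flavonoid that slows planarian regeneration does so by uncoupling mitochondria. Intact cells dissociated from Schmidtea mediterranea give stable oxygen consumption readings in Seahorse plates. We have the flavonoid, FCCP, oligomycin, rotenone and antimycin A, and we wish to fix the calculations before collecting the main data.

Oxygen consumption remaining after rotenone and antimycin A can be called non-mitochondrial only if those inhibitors work in the preparation. According to one laboratory, intact Echinococcus multilocularis germinal layer cells can resist them yet respond to FCCP. We will not presume that planarian cells do likewise.

A pilot will therefore set the inhibitors against vehicle, with mammalian cells as a stock control. If planarian respiration falls to a distinct plateau, we will subtract it normally. If it stays level although FCCP raises it, subtraction would leave meaningless values near zero, so we will abandon both that injection and the correction.

In that event, the endpoint will be **(R₂ − R₁) / R₁**. R₁ is a well's last rate under oligomycin and must be well above cell-free background. R₂ is its first rate after flavonoid, FCCP or matched solvent. Each compound will be titrated separately, with both controls on all plates in at least three independent experiments.

Under either analysis, we will infer uncoupling only if the flavonoid also reduces membrane potential, measured as TMRE fluorescence per unit area.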